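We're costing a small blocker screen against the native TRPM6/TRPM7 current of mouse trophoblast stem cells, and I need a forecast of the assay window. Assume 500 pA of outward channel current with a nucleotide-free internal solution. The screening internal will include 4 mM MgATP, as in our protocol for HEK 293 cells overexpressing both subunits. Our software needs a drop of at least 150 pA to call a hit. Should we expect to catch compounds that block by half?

The detail that matters is the 4 mM MgATP carried over from your HEK protocol. Overexpressed heteromers tolerate it, but native trophoblast current does not, for reasons still unsettled. There, TRPM6 only lifts the IC50 from 1.5 mM to roughly 3.2 mM.

Taking block as complete at saturation, you keep 1 / (1 + (4/3.2)^1.8) of the current, or about 40%. Your 500 pA becomes 200 pA, so a half-blocker removes about 100 pA and would be missed.

That forecast is for a Cs-glutamate internal with 2.7 mM EDTA. Test it in that solution by alternating a few cells between 0 and 5 mM MgATP, calculated with WebMaxC, and measuring at +80 mV after 400 seconds. Around 30% should survive. If you get something quite different, run a titration and use your own fit.

If the screen can do without MgATP, use a Mg2+-free, nucleotide-free internal and keep the full window. Otherwise, record baselines in the actual screening internal, and set the hit threshold and replicate count from those before you submit the costing.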